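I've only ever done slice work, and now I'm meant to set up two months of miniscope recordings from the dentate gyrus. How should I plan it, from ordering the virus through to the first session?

Start with a pilot of three or four mice, allowing about two months before recording. Get protocol approval, then order AAV-CaMKII-GCaMP6f and 0.5 or 1 mm GRIN lenses about 4 mm long. GCaMP6s and jGCaMP8s are more sensitive, but strong granule cell expression can cause seizures. GCaMP6f appears safer.

Inject roughly 300 nL near AP -2.0, ML 1.3, DV -2.0 mm. Compare dilutions around 1 to 5 × 10^12 vg/mL and take the lowest usable dose. Check histology at your full experimental duration, because overexpression makes cells unhealthy. Record 24 to 48 hours of video EEG weekly in implanted pilots, since seizures can come and go. AAV also kills young adult-born neurons, so consider transgenic GCaMP if those matter.

A week or two later, implant the lens about 200 microns above the granule layer. Learn this from someone experienced, as it's the hardest step. Baseplate three to four weeks afterward, then habituate with a dummy scope for several days.

Begin with 10 to 15 minutes at 20 Hz and low LED power. Expect sparse activity, and save a reference image for refinding cells.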